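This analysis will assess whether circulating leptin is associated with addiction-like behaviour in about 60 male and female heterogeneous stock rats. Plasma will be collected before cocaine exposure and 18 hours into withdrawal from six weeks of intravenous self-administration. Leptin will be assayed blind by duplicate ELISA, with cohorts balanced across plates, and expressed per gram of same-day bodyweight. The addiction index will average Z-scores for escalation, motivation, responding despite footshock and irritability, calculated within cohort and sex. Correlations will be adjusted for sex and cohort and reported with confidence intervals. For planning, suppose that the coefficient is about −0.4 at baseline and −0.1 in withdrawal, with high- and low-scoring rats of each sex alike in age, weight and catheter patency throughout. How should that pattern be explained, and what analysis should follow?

Leptin is secreted roughly in proportion to fat mass, so dividing by bodyweight gives an approximate correction for size. That division could create or mask an association if weight itself tracked the addiction index. Here, however, high and low scorers weigh alike throughout, and the large weight difference between sexes is handled by scoring within sex and adjusting for it. The denominator is therefore an implausible source of the pattern.

The result will be read as showing that rats with higher leptin before cocaine tend to develop less addiction-like behaviour, with about 16% of variance shared (rough 95% interval for the coefficient, −0.6 to −0.15). Because this sample precedes exposure, the association cannot be a consequence of cocaine, although it does not establish protection. The withdrawal coefficient (roughly −0.35 to +0.15) shows no clear association.

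The two coefficients will be compared as dependent correlations before any weakening is claimed, and baseline leptin will be related to each of the four behaviours. Leptin will be reported as a candidate predictor of lower vulnerability, with leptin administration as the subsequent causal test.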